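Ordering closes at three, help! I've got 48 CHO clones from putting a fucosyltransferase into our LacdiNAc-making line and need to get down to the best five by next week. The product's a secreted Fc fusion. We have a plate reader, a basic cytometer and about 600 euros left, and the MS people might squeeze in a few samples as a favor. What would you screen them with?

I'd screen the supernatants by Fc-capture ELISA, using anti-LDN-F if you already have it or can borrow it. Otherwise, look for loss of WFA binding, which reports unfucosylated LacdiNAc, and confirm by MS.

Before three, order biotinylated WFA (Wisteria floribunda lectin), biotinylated AAL (Aleuria aurantia lectin) and whichever you lack of streptavidin-HRP, protein A, anti-Fc HRP, TMB and high-binding plates. The lectins should leave a fair part of your budget, but check delivery dates and drop AAL first if money is short.

1. Seed equal cell numbers now and collect supernatants after three or four days, ideally serum-free. Include the parental line, medium alone and, if available, the fusion from ordinary CHO cells.
2. Coat protein A overnight at 2 to 5 µg/ml, since it has no glycans to bind lectins. Block with 1% high-purity BSA in TBS-Tween, avoiding milk.
3. Capture supernatants for an hour, neat and at 1:5, on parallel plates.
4. Probe with anti-LDN-F and its secondary, or lectin at about 1 to 2 µg/ml followed by streptavidin-HRP. Measure captured product with anti-Fc. Use F(ab')2 or chicken detection antibodies where possible, since protein A binds many IgGs.
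5. Shortlist good producers with the highest anti-LDN-F or lowest WFA signal per unit Fc. Increased AAL binding is only supporting evidence, because it also sees core fucose.

Ask the MS people today for the parent plus your best six to eight, purified on protein A. This matters because a clone that has simply stopped making LacdiNAc also loses WFA binding. Request fragmentation to place the fucose on the antennae.

Try the parental supernatant first. If its WFA signal is weak, the glycans may be buried in the Fc, so use a denaturing lectin blot. WFA staining on the cytometer is a reasonable fallback, though it reports the cell surface rather than your product. Freeze all 48 clones while you screen.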